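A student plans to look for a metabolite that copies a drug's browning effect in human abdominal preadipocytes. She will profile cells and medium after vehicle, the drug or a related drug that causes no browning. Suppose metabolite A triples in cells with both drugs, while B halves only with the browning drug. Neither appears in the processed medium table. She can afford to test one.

A hasty ranking would pick A and wrongly discard B.

1. Why keep B? In human preadipocytes, a metabolite can fall inside treated cells, rise in the medium and still induce browning when added.

2. Does the medium table count against it? No. Intensity thresholds discard weak but real peaks, so she should inspect the raw files below the cutoff.

3. Which should she test? A also changes without browning, whereas B's change is specific to the active drug. She should titrate B against vehicle and a positive control, measuring browning and viability.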